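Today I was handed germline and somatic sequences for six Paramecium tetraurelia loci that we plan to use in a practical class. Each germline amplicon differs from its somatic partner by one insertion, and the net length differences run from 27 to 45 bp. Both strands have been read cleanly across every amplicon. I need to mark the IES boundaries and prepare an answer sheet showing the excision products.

My natural choice is to realign each pair and look for one TA-bounded deletion that gives the somatic sequence. Is there any reason to distrust that here?

It goes wrong when two IESs sit on either side of just a few retained bases. They align as a single insertion, the one-deletion test generally fails, and two real elements get thrown away. In that situation I would try splitting the rejected insertion.

But Paramecium IESs are at least about 26 bp long, counting one TA, so a pair would add at least about 52 bp. My largest difference is 45 bp. None of these insertions has room for two elements, and a search for splits would serve no purpose.

I will use the ordinary test. For each locus I will slide the gap through its equivalent placements, find the one bounded by TAs, and delete the segment while keeping one TA. If the product matches the somatic read base for base, it goes on the answer sheet as one IES, with its coordinates and length. Where several TA placements work equally well, I will list them all as acceptable answers.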